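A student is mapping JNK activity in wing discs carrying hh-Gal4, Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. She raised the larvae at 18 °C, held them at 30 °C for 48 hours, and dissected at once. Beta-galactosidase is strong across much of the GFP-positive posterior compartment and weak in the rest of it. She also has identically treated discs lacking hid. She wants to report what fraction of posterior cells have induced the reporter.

The right analysis follows from how the stain arises. A cell's signal reflects the reporter it has made, minus what it has lost by fixation. A responding cell can therefore look negative if it has had too little time to make reporter, or if it has lost its supply.

Both can happen in ordinary hid ablation. The reporter trails caspase activation by hours, and it is depleted in cells far into apoptosis. That is when a short pulse followed by recovery, about 6 hours each, is needed to see it in dying cells.

Here, 48 hours allows ample time for production. The genotype also includes p35, which blocks effector caspases and keeps the hid-expressing cells from completing death. These undead cells retain reporter expression. Apoptotic loss is therefore not a concern, and she can score the discs she has in the usual way.

1. Image experimental and control discs with identical settings, avoiding saturation.
2. Outline the posterior compartment using GFP, and identify its nuclei with a counterstain.
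3. Measure nuclear beta-galactosidase and subtract background.
4. Set a threshold from matching regions of the discs lacking hid. Exclude sites of normal puc expression, such as the stalk, from both groups.
5. For each disc, divide the number of GFP-positive cells above threshold by the total number of GFP-positive cells scored.
6. Compare those fractions between genotypes, treating each larva as an independent replicate.

She can read bright cells as having induced the reporter and dim cells as showing little induction, with no need for a shorter pulse or added recovery. As usual, beta-galactosidase records accumulated transcription, so the fraction describes the response over the induction period and does not measure kinase activity at the instant of fixation.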